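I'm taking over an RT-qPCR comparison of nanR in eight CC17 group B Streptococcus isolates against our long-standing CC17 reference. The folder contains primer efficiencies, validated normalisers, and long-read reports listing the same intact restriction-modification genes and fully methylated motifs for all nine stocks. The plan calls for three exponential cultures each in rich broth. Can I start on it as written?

One old stock sets the baseline, and such stocks can be missing functions whose absence then looks like a change in everything else. For nanR there is a real example. BM110 is easy to transform because it lacks SagCOH1II, which some 90% of CC17 isolates possess. Without that system's methylation, its nanR is as low as a deletion mutant's, and typical isolates seem elevated.

That bias depends on the reference and the isolates differing in their active systems. Belonging to one lineage wouldn't settle the point, but these reports do. The genes match, and the methylation shows that they are working alike in the very stocks I'll use.

I'll keep our reference, grow the three cultures per strain, and calculate relative expression in the usual way.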